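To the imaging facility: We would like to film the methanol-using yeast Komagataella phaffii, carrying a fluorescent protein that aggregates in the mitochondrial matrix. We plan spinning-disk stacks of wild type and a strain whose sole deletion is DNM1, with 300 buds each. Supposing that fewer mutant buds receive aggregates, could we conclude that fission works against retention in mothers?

Reply: Your design compares final outcomes while assuming that both strains reach them in the same way. When the altered system has another way, a useful component can look needless or even obstructive. Mouse nerves offer an example. They need two ion channels to release a peptide at moderate lidocaine doses, but a high dose engages a separate mechanism, and nerves without the channels respond anyway.

In Saccharomyces cerevisiae, deleting DNM1 brings in its own separate mechanism. Fusion continues, mitochondria become nets, and aggregates concentrate within them. This can give exactly your supposed result even though normal remodeling aids retention. We don't know that your species does this, but you couldn't yet blame fission.

Please include a mitochondrial marker so that we can see whether aggregates sit in nets. For the actual test, send dnm1Δ fzo1Δ, made in that order, since this strain remains tubular in S. cerevisiae. We'll check shape and absence of fission at ten-second intervals, then track clustering and inheritance. Slower clustering with more inheritance would indicate that remodeling helps. Send dnm1Δ mgm1Δ too, if viable, to explore whether any clustering that remains occurs through the matrix.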